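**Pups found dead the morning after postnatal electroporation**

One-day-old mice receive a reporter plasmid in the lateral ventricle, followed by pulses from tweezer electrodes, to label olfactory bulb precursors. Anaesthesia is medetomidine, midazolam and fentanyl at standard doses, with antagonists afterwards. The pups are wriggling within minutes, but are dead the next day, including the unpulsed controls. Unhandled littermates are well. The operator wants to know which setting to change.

**Likely cause:** The pups were too young for this anaesthetic. Below roughly 48 hours of age, it can kill whole litters 12-24 hours after successful reversal. Lowering the voltage will not address that.

**Remedy:** Stop and inform your veterinarian. Move electroporation to 48-72 hours after the last birth, aiming for 54-60. Do not rely on smaller doses or extra nursing, since neither is known to help. If earlier labelling is essential, seek approval for another anaesthetic. The boundary is approximate, so follow a few treated pups alongside untreated littermates for at least 24 hours before resuming.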